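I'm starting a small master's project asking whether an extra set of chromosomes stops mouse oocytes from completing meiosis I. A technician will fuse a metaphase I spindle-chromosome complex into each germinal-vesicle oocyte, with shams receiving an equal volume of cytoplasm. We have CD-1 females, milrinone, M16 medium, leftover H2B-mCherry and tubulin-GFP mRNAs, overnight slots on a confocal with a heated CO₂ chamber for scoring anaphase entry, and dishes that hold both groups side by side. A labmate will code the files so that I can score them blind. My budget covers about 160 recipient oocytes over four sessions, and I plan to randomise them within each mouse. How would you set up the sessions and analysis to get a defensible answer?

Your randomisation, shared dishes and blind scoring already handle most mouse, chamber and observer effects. Equal exposure need not mean equal harm, though. What would you see if transferred oocytes could divide, but were more easily damaged by overnight imaging? You would get healthy shams and arrested transfers in every session, just as you would with a true block. I cannot tell whether that will happen, and movies alone could not separate the two explanations.

Completion can be scored without filming, so I would make that the main comparison. From each session's 40 recipients, allocate 14 transfers and 14 shams to the incubator and six of each to the confocal, randomised within mouse and otherwise handled alike. Count polar bodies blind in every group at 18 hours after milrinone release, then make chromosome spreads, since extrusion does not prove segregation.

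Report the unfilmed difference, stratified by mouse and with its confidence interval, as the effect of the added complex. Set the filmed difference beside it. A larger gap there would suggest sensitivity to imaging, although such small groups give only thin evidence.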